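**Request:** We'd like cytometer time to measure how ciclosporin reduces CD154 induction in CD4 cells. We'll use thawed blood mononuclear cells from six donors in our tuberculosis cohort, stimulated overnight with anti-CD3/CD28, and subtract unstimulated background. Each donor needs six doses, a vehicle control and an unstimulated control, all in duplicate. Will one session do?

**Reply:** Subtracting background from an activation marker gets risky when the remainder is taken as proof of antigen recognition, because noise and non-specific activation remain in it. With tuberculosis peptides, CD154 alone can overcount sensitised donors, for unknown reasons. Experience differs between labs, so check any such count against interferon-gamma release results.

Your anti-CD3/CD28, though, activates T cells whatever they recognise, and CD154 induction is itself what you want to measure. Nobody is being classed as sensitised, so the cytokine-based significance and fold rules needed for that decision don't apply.

Book one session for your 96 wells, subtract background as planned, and express each dose relative to that donor's vehicle control.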